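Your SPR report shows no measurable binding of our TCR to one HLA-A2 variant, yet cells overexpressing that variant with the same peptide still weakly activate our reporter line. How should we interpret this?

Most likely the variant still binds, but too weakly for SPR to detect. Affinities weaker than a few hundred micromolar are hard to measure, while abundant peptide-HLA, helped by CD8 if your reporter has it, can still trigger cells. I'd provisionally call it strongly reduced binding.

Two other explanations deserve checking. The cellular signal could be background or recognition of another peptide, in which case it should persist without yours. Alternatively, the soluble variant could have misfolded or lost peptide, giving a false negative by SPR. Poor binding of a conformation-sensitive antibody such as W6/32, or a low melting temperature, would justify a fresh preparation.

The quickest test is a peptide titration from about 10 pM to 10 µM on wild-type and variant cells with matched surface HLA. Include unpulsed cells, an irrelevant A2-binding peptide, pulsed parental cells and a TCR-negative reporter. A specific response shifted to higher doses supports weak recognition, especially if CD8 blockade removes it.

If you need an affinity estimate, repeat the SPR at equilibrium with freshly gel-filtered TCR up to 200 to 300 µM, solubility permitting, alongside wild-type and irrelevant complexes. If that stays flat, report the KD as beyond the tested range. To judge biological relevance, use cells with natural HLA and antigen levels, where the response may well disappear.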